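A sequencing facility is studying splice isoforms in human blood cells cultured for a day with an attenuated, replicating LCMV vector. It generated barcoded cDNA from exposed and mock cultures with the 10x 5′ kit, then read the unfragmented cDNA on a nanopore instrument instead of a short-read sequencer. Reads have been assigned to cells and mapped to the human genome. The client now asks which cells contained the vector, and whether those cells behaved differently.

Follow a molecule from the cell to the count table. It must be reverse transcribed, sequenced and matched to a gene.

Reverse transcription looks like the obstacle, since the primer is oligo-dT and LCMV RNA carries no poly(A) tail. That reasoning would send the facility back to remake its cDNA with viral primers. Yet oligo-dT does copy this RNA, perhaps from internal sites. Because copying takes place in the droplet, before any sequencer is involved, the vector cDNA is there for either instrument to read.

Sequencing then samples that cDNA, so shallow runs miss cells with few copies. The short-read target is at least 30,000 reads per cell. An equivalent for long reads is not established, so try one sample first and subsample its reads to see whether detection is leveling off.

Matching is where the signal was lost, because a human reference offers no vector genes. The procedure follows from this.

1. Extend the reference with the NP, GP, L, Z and transgene coding sequences, annotate them, and remap both exposed and mock reads.
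2. Let v be a cell's summed vector UMIs, and call it positive when v ≥ 1.
3. Verify that mocks give v = 0. Free RNA also enters droplets, but only in exposed samples, so inspect their empty droplets and lymphocytes and lift the threshold if needed.
4. For each donor and type, compute frequency = positive cells / all cells. With adequate depth, expect monocytes and dendritic cells to dominate, with something like a third of monocytes positive.
5. Among positives, compute load = NP UMIs / total UMIs, which can vary independently of frequency.
6. Contrast host expression in positive, exposed negative and mock cells of the same type.

Every stage loses molecules, so a zero cannot rule out infection, while RNA alone cannot demonstrate productive infection. New bench work is justified if rare dendritic subsets require HLA-DR enrichment, or if independently confirmed infection yields so little signal that custom primers merit a try.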